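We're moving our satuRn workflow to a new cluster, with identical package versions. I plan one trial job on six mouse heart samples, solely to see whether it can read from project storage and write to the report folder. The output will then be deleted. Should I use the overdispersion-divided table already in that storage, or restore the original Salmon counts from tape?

Software changes are the usual fear in a migration, but your versions are identical.

You would be giving one model numbers prepared for another, which matters whenever somebody relies on the resulting statistics. Division can put more false discoveries near the top of satuRn's results, probably because it changes each transcript's share and its gene's total. That may well happen in your trial. But no ranking can change whether a folder is readable or writable, and yours will be deleted.

Use the table that's already there. For scientific analyses, satuRn should get raw estimates, whereas divided counts help edgeR, limma and DEXSeq, and barely help DRIMSeq. With three to five replicates, edgeR's diffSplice is also far more sensitive, with good error control. Labs' findings are mixed, so check those choices when you have real results to interpret. For this job, just confirm that the report appears.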